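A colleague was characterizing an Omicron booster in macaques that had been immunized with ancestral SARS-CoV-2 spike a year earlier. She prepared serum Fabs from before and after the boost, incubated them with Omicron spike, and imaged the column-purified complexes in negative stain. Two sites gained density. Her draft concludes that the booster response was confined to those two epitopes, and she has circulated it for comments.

The maps support boosting at two sites, but they cannot exclude others. These animals carry memory to ancestral spike. Multivalent contact with the booster can reactivate cells whose individual Fabs let go of Omicron spike within minutes, well before a purified sample reaches the grid.

The missing experiment is to image both bleeds on ancestral spike as well. That makes four separate complexes per animal, because the two spikes cannot be told apart in a mixture. For each, incubate roughly 500 µg of Fab/Fc digest with 10 µg of spike for 16–20 hours at room temperature, and hold the interval from column to stain short and constant.

She should score a site as boosted if its occupancy rises over the baseline on the same spike, whichever spike that is. Post-boost density on ancestral spike alone could simply be left over from the first immunization.

Support for this kind of miss is limited and comes from influenza, so she should test any added site by competition with paired sera. Sites that remain empty should be called undetected.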